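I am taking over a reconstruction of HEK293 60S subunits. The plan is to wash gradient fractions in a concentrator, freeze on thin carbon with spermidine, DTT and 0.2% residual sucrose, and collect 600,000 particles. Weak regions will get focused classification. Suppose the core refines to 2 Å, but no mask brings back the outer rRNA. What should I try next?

Too few particles would be the usual diagnosis, but with 600,000 I doubt that more would help.

Every computational rescue assumes that the structure survived until freezing, and this sample loses most of its original cosolute on the way. If such an additive cushions particles against surfaces, withdrawing it can leave each one damaged differently, with no common state for software to find.

Sucrose may do that for free 60S, at the filter or the air–water boundary. Carbon and a sharp centre don't guarantee an intact exterior, so I could waste months classifying, then wrongly declare the region mobile.

My next move would be a fresh preparation with more sucrose: one sixfold dilution of the fractions to 12%, concentration to roughly 2 µM without washes, and a tenfold dilution to 1.2% for the grids. I would match particle counts between old and new maps and view both near 6 Å. Restored density would implicate the preparation, although I'd still expect some real blurring of the L1 stalk and expansion segments.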